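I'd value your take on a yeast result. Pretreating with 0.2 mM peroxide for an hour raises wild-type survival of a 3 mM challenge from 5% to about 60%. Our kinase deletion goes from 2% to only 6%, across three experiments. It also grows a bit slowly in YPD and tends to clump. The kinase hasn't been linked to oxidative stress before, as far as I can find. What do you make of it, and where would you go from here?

It looks like a real defect in adaptation, though I'd rule out clumping and slow growth before crediting the kinase with a signalling role. The wild type gains twelvefold and the mutant only threefold, but the mutant also starts out more sensitive, so the comparison isn't quite fair yet.

These are the explanations I'd weigh:

- The challenge may overwhelm the mutant, or the pretreatment itself may harm it. Measure survival after 0.2 mM alone, try 0.05 and 0.1 mM pretreatments, and run challenges from 0.5 to 4 mM. Compare protection at doses that kill both strains equally without pretreatment.
- It may simply adapt more slowly. Try pretreating for 30, 60 and 120 minutes, and include an unrelated slow grower.
- Clumps may distort the counts, since a clump gives one colony however many cells survive. Disperse with EDTA or brief sonication, treating both strains alike, and check under the microscope.
- A second mutation may be responsible. Restore the gene on a centromeric plasmid under its own promoter, or test an independent deletion.

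I'd do the dose series first, with dispersed, early log cells at matched density and fresh peroxide, and build the complemented strain meanwhile. Density matters because cells consume peroxide. Count again after an extra day or two so that you don't miss slow colonies.

If the defect holds, add a kinase-dead allele to see whether activity is needed. Then measure TRX2, TSA1 and CTT1 induction at about 15 and 30 minutes of pretreatment, with yap1 and skn7 deletions for comparison. Weak induction points towards Yap1, Skn7 or Msn2/4, and Yap1-GFP nuclear entry would be my next test. Normal induction suggests a problem with translation, NADPH supply or repair.

Also look up the gene's phenotypes in SGD, as peroxide sensitivity often sits unremarked in genome-wide screens.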